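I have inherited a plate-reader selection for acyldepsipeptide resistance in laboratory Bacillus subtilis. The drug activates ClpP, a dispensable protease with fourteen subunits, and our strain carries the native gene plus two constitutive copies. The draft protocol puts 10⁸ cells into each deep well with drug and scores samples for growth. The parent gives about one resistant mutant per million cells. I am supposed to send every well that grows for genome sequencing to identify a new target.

This protocol assumes that three copies need three hits. But one missense change can produce subunits that assemble badly and tie up normal ClpP in inactive complexes. Moving to liquid does nothing to prevent that.

I should therefore budget at the parent's frequency. That gives 10⁸ × 10⁻⁶, or about 100 resistant cells per well, so nearly every well could grow as a mixture. I'll first pilot 10⁴ to 10⁷ cells per well from independent cultures, with the parent alongside.

I also need ClpP immunoblots of both strains with and without drug. The drug induces the native promoter, so constitutive copies that look adequate beforehand may supply little of the total during selection. A native mutation could then give strong resistance, while a mutation in an added copy gives a modest increase that I might mistake for a new target.

I'll streak out positive wells, measure inhibitory concentrations, and sequence each copy with its promoter separately. Only isolates with all three intact merit genome sequencing. If both strains escape equally often, I'll rethink the design.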